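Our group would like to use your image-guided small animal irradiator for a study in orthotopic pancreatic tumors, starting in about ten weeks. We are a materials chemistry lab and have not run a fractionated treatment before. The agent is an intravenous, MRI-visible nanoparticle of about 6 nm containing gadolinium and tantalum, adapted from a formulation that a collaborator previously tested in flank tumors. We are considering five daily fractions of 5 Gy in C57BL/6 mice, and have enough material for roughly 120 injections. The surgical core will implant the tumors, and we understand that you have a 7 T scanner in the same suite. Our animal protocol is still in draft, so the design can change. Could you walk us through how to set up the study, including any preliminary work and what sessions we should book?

Start with an MRI and biodistribution pilot to establish when to irradiate and whether you need to inject daily. Your collaborator's interval may not transfer: 6 nm is near the renal threshold, where a size increase that DLS misses may slow clearance by hours. Five fractions of 5 Gy is a reasonable starting point.

1. Book a physics planning session and reserve machine time now. Submit the protocol promptly, covering pilots, repeated anesthesia, injections and humane endpoints. Check particle stability, sterility and endotoxin, and size both formulations by Taylor dispersion analysis.

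2. Once approved, image four tumor-bearing mice at your collaborator's dose, with T1 maps before injection and at about 15 minutes and 1, 4 and 24 hours. Confirm uptake by ICP-MS, since pancreatic tumors often take up less than flank tumors. Measure both metals in tumor, blood, bowel, kidney and liver from three more mice per time. Irradiate when tumor levels remain high but blood and bowel levels have fallen.

3. Pilot the full course in two mice with particles and three without, watching for weight loss and diarrhea. Reduce the field or dose if needed.

4. Randomize by MRI volume at 3 to 5 mm diameter, usually 7 to 14 days after implantation, to vehicle, particles, radiation or both. Eight per arm will detect only large effects and brings you to 106 injections, leaving some for losses. Implant about 40 mice, plus pilots.

5. Book five consecutive irradiator days, allowing 15 to 20 minutes per mouse with CT guidance, plus baseline and weekly MRI. Stagger injections to keep the delay constant.

Ask the surgeons about placing an MRI-compatible fiducial, because these tumors are hard to see on CT.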